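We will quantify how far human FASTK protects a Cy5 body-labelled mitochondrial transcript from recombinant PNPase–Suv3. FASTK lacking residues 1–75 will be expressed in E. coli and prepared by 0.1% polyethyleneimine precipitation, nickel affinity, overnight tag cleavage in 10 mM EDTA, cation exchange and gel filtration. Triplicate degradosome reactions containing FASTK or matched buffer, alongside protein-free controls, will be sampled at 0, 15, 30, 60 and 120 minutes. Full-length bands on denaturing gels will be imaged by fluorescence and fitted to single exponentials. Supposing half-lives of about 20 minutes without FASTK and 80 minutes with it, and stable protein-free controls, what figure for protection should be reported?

For single-exponential decay, the rate constant is ln 2 divided by the half-life, giving about 0.035 per minute without FASTK and 0.0087 per minute with it. This analysis is built for a uniform RNA population exposed to constant nuclease activity, with band intensity proportional to intact molecules. A defined transcript and recombinant enzyme fit those assumptions reasonably well. Internal Cy5 groups could slow an exonuclease relative to natural RNA, but both arms share the substrate, and stalled fragments that resolve from the full-length band are not counted.

The comparison also assumes that the FASTK preparation adds no nuclease of its own, which protein-free controls cannot establish. However, polyethyleneimine removes nucleic acids and much associated protein, and three different chromatographic separations follow, making substantial carryover unlikely. A contaminant would also make protection look weaker. Even to shift a true fivefold effect to fourfold, it would have to supply a fifth of the decay seen with FASTK. Incubating RNA with FASTK alone would measure this, but nothing given calls for a correction.

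EDTA could act in the opposite direction, mimicking protection by chelating the magnesium that PNPase and Suv3 require. That would take carryover approaching the reaction's magnesium concentration. Cation exchange and gel filtration both follow the cleavage step and should leave negligible amounts, so the matched buffer is a fair comparator.

The figure to report is therefore about fourfold protection, defined as the increase in full-length transcript half-life from 20 to 80 minutes. This is equivalent to a 75% reduction in the apparent degradation rate constant. It should be quoted with the uncertainty from the triplicate fits and the FASTK, RNA and degradosome concentrations used.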